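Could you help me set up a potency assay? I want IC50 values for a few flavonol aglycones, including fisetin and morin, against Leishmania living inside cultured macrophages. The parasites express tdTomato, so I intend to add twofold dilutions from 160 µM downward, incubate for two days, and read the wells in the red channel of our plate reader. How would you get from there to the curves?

Get your curves from stained slides. Fisetin and morin raise plate-reader background at tens of micromolar, red reporter notwithstanding, and the dose response vanishes. Don't count on rinses or blanks to rescue it.

Stain treated and untreated infected cultures with Diff-Quik, then count amastigotes in 200–500 macrophages each. The infection index is percent infected times amastigotes per infected cell. Fit inhibition, 100 × (1 − treated index/control index), against dose by nonlinear regression. Reserve fluorescence for compounds and doses that add no appreciable signal over vehicle in identically handled uninfected macrophages.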